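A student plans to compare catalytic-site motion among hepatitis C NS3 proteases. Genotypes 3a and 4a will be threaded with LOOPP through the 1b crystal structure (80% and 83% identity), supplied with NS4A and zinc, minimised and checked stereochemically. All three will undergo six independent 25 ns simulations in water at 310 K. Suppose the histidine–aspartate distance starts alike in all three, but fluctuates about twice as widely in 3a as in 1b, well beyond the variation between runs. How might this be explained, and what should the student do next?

The first consideration is whether the extra motion could be inherited from LOOPP. In a domain of roughly 180 residues, 80% identity means about 36 substitutions, with the catalytic triad conserved. At that similarity, the core backbone should be accurate to roughly 1 Å, and different programs would build much the same fold. The catalytic distance also starts alike in all three structures. Local strain relaxes in picoseconds and exposed side chains usually rearrange within nanoseconds, well inside 25 ns. A buried packing error could last longer and be shared by all six runs, but it would have to lie where it disturbs this well-conserved site. That is possible but not the leading explanation.

Sampling is the other limit. Hydrogen bonds typically break and reform over picoseconds to nanoseconds, so 150 ns per genotype should capture many local fluctuations, although it will miss microsecond loop rearrangements. A twofold difference well beyond the variation between runs is unlikely to reflect one rare excursion.

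The likeliest explanation is that substitutions in 3a loosen the interactions holding His57 and Asp81 together. A good candidate is Asp168 to glutamine, which removes a salt bridge to Arg155 near the triad. The student should confirm that the difference persists after discarding equilibration, compare hydrogen-bond occupancies and side-chain rotamers, and then simulate reciprocal substitutions in 1b and 3a. Motion that follows the swapped residues would identify the cause. The result supports greater nanosecond flexibility in 3a, while any effect on catalysis needs kinetic measurements.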